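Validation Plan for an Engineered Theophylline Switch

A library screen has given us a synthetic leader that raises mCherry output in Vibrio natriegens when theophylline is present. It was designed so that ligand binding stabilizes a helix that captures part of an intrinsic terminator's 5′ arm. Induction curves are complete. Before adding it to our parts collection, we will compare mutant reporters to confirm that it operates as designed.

Termination depends on more than pairing, GC content and the U-tract, so inverting the entire overlap could leave this switch on. Just four inverted pairs at the loop end may do so, although that figure has narrow support.

We will therefore invert pairs cumulatively, one per construct, from each end. Every hairpin, including the original, will also be measured intact without the upstream aptamer and competing strand. Mutants that leak there will be excluded. Confirmation will rest on the smallest remaining mutants that stay off regardless of theophylline.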